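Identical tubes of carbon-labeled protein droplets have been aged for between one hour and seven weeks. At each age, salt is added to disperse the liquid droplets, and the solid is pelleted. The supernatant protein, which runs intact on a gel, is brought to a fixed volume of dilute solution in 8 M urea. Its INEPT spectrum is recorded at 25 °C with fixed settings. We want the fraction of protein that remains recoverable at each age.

Every spectrum comes from the same dilute urea solution conditions. INEPT area is approximately proportional to N × exp(−tH/T2H − tC/T2C), combining protein amount, transfer delays and transverse relaxation times. Inside aging droplets, faster tumbling can lengthen T2 and raise the signal despite accumulating solid, although laboratories differ on this. Here no droplets remain during measurement, so tumbling is independent of age and the exponential cancels:

Area(t)/Area(first) = N(t)/N(first).

Use that ordinary ratio as the recoverable fraction relative to the one-hour tube. Matching linewidths provide a quick check.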